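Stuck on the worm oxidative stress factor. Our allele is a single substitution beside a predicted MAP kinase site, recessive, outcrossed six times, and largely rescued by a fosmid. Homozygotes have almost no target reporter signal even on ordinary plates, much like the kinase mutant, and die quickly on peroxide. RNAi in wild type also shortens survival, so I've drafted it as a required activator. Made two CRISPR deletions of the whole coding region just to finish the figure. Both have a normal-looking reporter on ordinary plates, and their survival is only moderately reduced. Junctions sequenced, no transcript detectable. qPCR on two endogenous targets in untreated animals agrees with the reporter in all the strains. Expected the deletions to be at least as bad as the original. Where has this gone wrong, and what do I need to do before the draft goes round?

Probably nothing has gone wrong at the bench, but "required activator" doesn't fit. Two verified nulls show that basal target expression doesn't need this factor. My best bet is that it represses those genes until the kinase phosphorylates it and turns it into an activator, and your substitution locks it in the repressing state. That would explain why your allele resembles the kinase mutant and is worse than a deletion. Such an allele can be recessive and fosmid-rescuable if wild-type protein competes with it. The moderate sensitivity of the nulls and RNAi animals suggests it also contributes positively under stress. Losing the factor and locking it as a repressor would both prevent induction, so they look alike in survival assays.

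The quickest test is RNAi against the factor in your point mutant, alongside wild type and empty-vector controls. If the mutant protein is repressing, the reporter should come back on, while survival should recover only toward the deletion level. If nothing changes, verify the knockdown before concluding anything. Do the same in the kinase mutant, and start building the deletion and kinase double. Restored basal expression in that double would show that the kinase works by relieving this repression, and putting the wild-type factor back should darken it again. If the double stays dark while RNAi rescues your allele, the kinase has other outputs, and the mutant protein may be blocking another activator, such as a paralogue, that normally covers for its absence.

The other possibility is a linked mutation, which six outcrosses may not remove and a fosmid could rescue through a neighbouring gene. Put your allele over a deletion, since animals still worse than deletion homozygotes would point to the mutant protein itself. Recreate the substitution by CRISPR in wild type, or correct it in your strain. If the phenotype doesn't follow the substitution, sequence the linked region.

Your expression data are all from untreated animals, so also measure the reporter and both targets after peroxide in wild type, the point mutant, the deletions and the kinase mutant. The nulls may fail to induce, which would explain their survival and, with restored expression in the double, support a switch from repressor to activator.

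I'd hold the draft for the RNAi, induction and double mutant results. Treat the deletions as the loss-of-function reference, describe the original as a recessive missense allele until the tests show a gain of function, and keep phosphorylation as a model until you've tested the site directly. It may well be a better paper.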